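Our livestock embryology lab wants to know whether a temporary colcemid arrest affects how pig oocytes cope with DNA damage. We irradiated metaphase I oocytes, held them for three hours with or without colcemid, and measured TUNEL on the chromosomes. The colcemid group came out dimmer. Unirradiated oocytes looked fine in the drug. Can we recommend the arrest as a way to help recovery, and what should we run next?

TUNEL counts only the DNA ends that its enzyme can reach. In mouse oocytes, damage followed by recovery in nocodazole disorganises bivalents and lowers TUNEL while breaks persist, probably by restricting access. For pigs and colcemid, treat this as a possibility to test. Your unirradiated control cannot exclude it, because it takes both damage and spindle loss.

Compare bivalent shape between your two irradiated, recovered groups, then run comet assays under those same conditions. Disorganised bivalents with persistent tails point to missed damage. Recommend the arrest only if comets also show less damage.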